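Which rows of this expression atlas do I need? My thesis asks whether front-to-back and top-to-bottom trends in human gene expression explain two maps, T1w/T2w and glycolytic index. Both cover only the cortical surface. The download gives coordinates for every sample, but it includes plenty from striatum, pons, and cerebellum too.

Most people would filter to cortex first, but keep every row. Cortex is relatively homogeneous, and the other structures help pin down spatial axes, which can then explain cortical maps better.

Correct for donor without normalizing structures separately. Fit partial least squares of expression against standardized (|x|, y, z) across the whole brain, retaining about three components. Afterward, project just the cortical scores onto the surface, average by parcel, and regress each map on them jointly. The gain is documented in only one atlas, so compare against a cortex-only fit.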